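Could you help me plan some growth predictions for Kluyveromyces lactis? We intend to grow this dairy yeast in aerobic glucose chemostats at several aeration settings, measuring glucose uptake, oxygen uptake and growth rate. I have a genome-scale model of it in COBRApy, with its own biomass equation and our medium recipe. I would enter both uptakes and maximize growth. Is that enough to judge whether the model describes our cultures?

Start with your most glucose-heavy condition, because two correct uptake constraints can still leave the optimizer free to use unrealistic internal routes.

In the Saccharomyces cerevisiae models Yeast 6, Yeast 7 and iAZ900, run aerobically with a standardized medium and the iFF708 biomass objective, a high-flux loop through mitochondrial aspartate transport inflates growth at high glucose-to-oxygen ratios. There, the remedy is to block that reaction. Your organism and setup fall outside that result, so check before adopting the edit.

1. Select the culture with the highest measured ratio of glucose uptake to oxygen uptake, and constrain both rates. Glucose alone would make predicted growth linear in uptake.

2. Maximize growth and compare the answer with that culture's measured rate.

3. Look for a reaction that transports aspartate between cytosol and mitochondrion, separate from the aspartate-glutamate exchanger. It is `r_1117` in Yeast 6 and 7, but search your model by metabolite.

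4. If there is one, set its bounds to `(0, 0)`, leave the exchanger intact, and maximize again. A drop toward measured growth implicates the reaction. An unchanged value gives you no reason to block it, since a model can contain it and predict well.

5. If excess growth remains unexplained, a workable way to search for loops is to hold growth at its optimum and minimize total absolute flux. Trace unusually large internal and exchange fluxes, and compare those reactions with the documented functions of their proteins. The excess may turn out to have a cause other than a loop.

Leave ATP maintenance alone during these checks, because changing it does not remove an unrealistic route. If the paired runs implicate the transporter, simulate your full series with it closed and both uptakes constrained. Otherwise, keep it open.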